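Antibody capture of an acetyl tag is meant to show fresh histone proteins arriving at a repaired DNA break in yeast. I read that the signal can stay flat while they arrive, probably because the tag is quickly stripped off. What I take from this is that accumulation reveals little about delivery unless removal is known.

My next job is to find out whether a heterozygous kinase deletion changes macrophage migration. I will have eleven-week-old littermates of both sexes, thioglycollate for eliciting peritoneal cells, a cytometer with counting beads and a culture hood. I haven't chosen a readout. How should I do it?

Counting late would also give me only gains minus losses. My recruited cells are the tagged histones, and emigration is the stripping. But my risk is that mutants lose cells more slowly, masking poor entry, so I need to test exit itself.

That explanation is unproven, but a normal late count can certainly hide defective migration. On day 4, I'll inject lipopolysaccharide (1.25 µg) or PBS intraperitoneally and lavage four hours later. Once wild-type counts clearly drop, I can compare the proportion remaining in each genotype, with greater mutant retention suggesting impaired exit. Whatever I find, macrophages that haven't met lipopolysaccharide will go into 18-hour transwells, with and without MCP-1.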